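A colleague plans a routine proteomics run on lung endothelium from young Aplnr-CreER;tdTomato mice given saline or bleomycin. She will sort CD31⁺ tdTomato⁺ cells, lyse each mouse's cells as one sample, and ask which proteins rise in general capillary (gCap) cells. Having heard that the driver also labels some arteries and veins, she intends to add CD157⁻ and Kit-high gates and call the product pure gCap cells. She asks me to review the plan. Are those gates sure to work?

No. They are the first thing to try, but they are candidates whose purity and yield she needs to validate.

The problem they address is real. In mouse lung this driver labels mostly gCap cells, plus subsets of arterial and venous endothelium, with tdTomato as with mTmG. About 4% of labeled cells in sections lie in arteries and veins, although that count does not give the purity of a sort. A protein strongly induced in those cells will rise in the pooled lysate too. Finding Gpihbp1 or Npr3 expression would not establish purity, because the labeled venous cells express both.

I would revise the plan as follows.

First, reserve reporter lungs matched for age and treatment. Identify veins and arteries by anatomy together with Slc6a2 and αSMA staining, and stain for the proteins on which her conclusion rests. This shows directly where they rise.

Second, pilot the sort with and without the extra gates in both treatment groups. Assess arterial and venous carryover cell by cell, and count the gCap cells retained and rejected. Yield deserves particular attention after bleomycin, since a Kit-high gate may discard the activated gCap cells she wants to study.

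Third, adopt only gates that reduce carryover while keeping those cells. If none does, a workable but costlier alternative is to deplete CD45⁺ cells from dissociated lung, sequence single cells, cluster them and map the reporter transcript, recognizing veins by Bst1, Slc6a2 and Amigo2 together. That separates the labeled populations even after injury, though it reads RNA, so her protein assignments would rest on staining.

My recommendation is to run the pilot before committing the cohort, describe the samples as gCap-enriched Aplnr-lineage endothelium with the gates listed, and credit gCap cells with the proteins that rise in labeled capillaries in the sections.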